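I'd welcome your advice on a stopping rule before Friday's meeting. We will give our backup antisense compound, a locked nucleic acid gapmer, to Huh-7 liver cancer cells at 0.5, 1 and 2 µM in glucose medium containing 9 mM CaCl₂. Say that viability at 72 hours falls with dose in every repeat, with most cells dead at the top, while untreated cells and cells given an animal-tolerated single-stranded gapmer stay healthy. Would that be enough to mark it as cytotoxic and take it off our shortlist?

The amount of killing in these assays can depend on which sugar the cells are fed. With calcium-enhanced uptake in Huh-7 cells, one gapmer that damages mouse liver when targeted there kills markedly less in glucose than in galactose. That matters when a glucose plate looks clean or borderline and someone wants to pass the compound.

In the outcome you describe, most cells are already dead in glucose. An assay's tendency to understate harm gives you no reason to discount harm that it plainly shows. Your healthy controls also show that neither the calcium nor gapmer treatment in general accounts for the loss. A galactose plate would not change your decision, so you don't need one.

Analyze the readings normally. Subtract the cell-free blank from every well, divide by the corrected untreated mean, and plot each repeat against concentration beside the tolerated control. If the curves look as you suppose, record the compound as cytotoxic in Huh-7 cells and remove it from the shortlist.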